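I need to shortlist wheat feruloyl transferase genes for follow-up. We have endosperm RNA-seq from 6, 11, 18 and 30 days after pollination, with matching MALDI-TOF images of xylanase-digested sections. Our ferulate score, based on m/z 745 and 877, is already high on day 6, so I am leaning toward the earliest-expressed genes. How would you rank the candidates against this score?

Your high score comes from very young grain digested with xylanase alone. Arabinoxylan at that age is heavily acetylated, and the M+2 isotopes of fragments at 743 and 875 land on your ferulate channels, so you could be selecting acetylation genes. Before ranking, reimage every age with xylanase plus an acetylxylan esterase verified to preserve ferulate. Add enough to eliminate 743 and 875, then divide the surviving 745 and 877 signal by nonferuloylated oligomer signal. Favor genes whose expression precedes or accompanies increases in that new index.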